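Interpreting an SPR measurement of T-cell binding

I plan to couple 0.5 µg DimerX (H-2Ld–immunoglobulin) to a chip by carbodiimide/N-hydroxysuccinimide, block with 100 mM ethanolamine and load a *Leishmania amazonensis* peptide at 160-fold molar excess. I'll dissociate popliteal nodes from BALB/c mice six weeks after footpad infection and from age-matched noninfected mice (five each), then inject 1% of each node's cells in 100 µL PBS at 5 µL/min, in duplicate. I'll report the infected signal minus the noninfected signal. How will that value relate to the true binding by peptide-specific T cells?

The subtraction isolates specific binding only if both suspensions produce the same background. Injecting 1% of each node matches the fraction of the organ, but not the number of cells. A resting popliteal node holds roughly a million cells, whereas one draining a six-week Leishmania lesion may hold ten million or more. The injections would therefore contain roughly 10,000 and 100,000 or more cells, respectively. Settling, nonspecific adhesion and signal from accompanying debris all increase with that load, especially at 5 µL/min.

The cells also differ in kind. Infected nodes contain more activated, adhesive lymphocytes and expanded B-cell and myeloid populations, whose Fc receptors may engage the immobilised immunoglobulin portion of DimerX. Ethanolamine quenches reactive esters but does not prevent these interactions.

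For these errors to be negligible, background would have to be small beside the specific signal. Yet CD8 T cells recognising one peptide are likely to be well under 1% of node cells. As a rough illustration, if 0.1% of 100,000 cells were specific and all bound, they would contribute 100 cells. Nonspecific retention of just 1% would contribute 1,000, of which the control subtracts only 100.

The reported difference will therefore probably overestimate peptide-specific binding, and could be clearly positive with none at all. Equal numbers of viable cells, preferably purified CD8 T cells with Fc receptors blocked, should be injected. Each suspension should also pass over DimerX loaded with an irrelevant Ld-binding peptide, and that signal should be subtracted before infected and noninfected mice are compared.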